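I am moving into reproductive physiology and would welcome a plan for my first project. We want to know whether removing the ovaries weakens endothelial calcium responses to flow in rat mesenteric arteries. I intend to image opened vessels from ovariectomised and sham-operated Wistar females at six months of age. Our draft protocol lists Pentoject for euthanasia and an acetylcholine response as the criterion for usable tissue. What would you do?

I would change the euthanasia line first. In carotids excised from young male Sprague–Dawley rats, Pentoject removes nearly all flow-evoked endothelial Ca²⁺ signalling, and washing does not restore it. Acetylcholine still works, so your criterion would admit suppressed tissue. Whether this extends to female mesenteric arteries is unsettled, but plan for the possibility, because suppression in both groups could hide an effect of ovariectomy.

Use approved CO₂ overdose, which keeps the carotid response normal. Euthatal at 200 mg/kg intraperitoneally also preserves it in carotids, making that the injection to try if one is required.

Prepare fresh saline containing 2 mM pyruvate, and give each vessel flow followed by 100 nM acetylcholine. Look for both responses in your first sham vessels. Should only flow fail, check perfusion and pyruvate, then shear and mounting. Do not discard ovariectomised vessels merely for weak flow responses, since that is your outcome.

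Submit the amendment specifying CO₂ for both groups before you schedule the surgeries.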